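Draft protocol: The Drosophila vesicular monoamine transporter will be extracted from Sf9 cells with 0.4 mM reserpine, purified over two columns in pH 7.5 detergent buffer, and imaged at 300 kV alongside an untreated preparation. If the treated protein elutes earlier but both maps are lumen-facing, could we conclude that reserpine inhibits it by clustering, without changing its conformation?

Comments: This reading equates early exposure with final occupancy. Binding that looks irreversible in energized membranes may not hold through extraction and purification, so matching maps could simply be two empty transporters.

For unknown reasons, mammalian VMAT2 can emerge empty from such a procedure, yet bind reserpine afterward without a gradient. It can also shift by capturing a host complex, so earlier elution establishes neither clustering nor binding. The evidence across labs is mixed, and the fly protein needs its own check.

1. Identify the early peak by gel and by mass spectrometry against host proteins.
2. Incubate part of the purified sample with 100 µM reserpine, in molar excess, for two hours on ice.
3. Compare maps with and without that dose, and propose a mechanism only from one with clear ligand density.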